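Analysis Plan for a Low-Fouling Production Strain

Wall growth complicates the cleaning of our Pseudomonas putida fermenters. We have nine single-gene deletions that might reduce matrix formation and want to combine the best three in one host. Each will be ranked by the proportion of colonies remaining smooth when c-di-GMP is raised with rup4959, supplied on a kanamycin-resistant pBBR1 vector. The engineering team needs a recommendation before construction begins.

The pairing of rup4959 with a pBBR1 backbone determines how this screen must be run. Such plasmids have been described as rearranging on electroporation but surviving conjugation. Because damaged copies can retain resistance, an irrelevant deletion could look smooth and top our ranking. Only one laboratory has described this, without a rate, so we will inspect our own plasmids.

1. Deliver the construct by triparental mating. Spot washed recipient, E. coli donor and pRK600 helper cells together on a 0.45 µm filter on LB agar, and leave them overnight at 30°C. Run wild-type and empty-vector matings alongside.
2. Resuspend in 10 mL M9 and plate dilutions on LB containing 100 µg/mL nitrofurantoin and 25 µg/mL kanamycin. Confirm that no parent grows alone.
3. Streak 50 or more exconjugants per deletion, and record morphology proportions under a stereomicroscope at 48 hours.
4. For every smooth type, compare the recovered plasmid's full sequence with the stock. Cure the strain, confirm loss, remate and score 50 more.
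5. Rank deletions using these verified proportions, recommending only those whose wrinkling returns on complementation.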